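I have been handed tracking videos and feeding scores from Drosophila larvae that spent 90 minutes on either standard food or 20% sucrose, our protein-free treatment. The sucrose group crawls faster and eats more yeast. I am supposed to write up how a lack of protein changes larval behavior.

Before I write that hunger speeds them up, what else did the treatment do? Dividing 200 g/L by 342 g/mol gives 0.58 M, enough to pull water out of a larva. I should expect these animals to drink about double the usual amount. Their yeast intake shows protein appetite, but it cannot tell me why they move faster.

The experiment I need most is to give sucrose-treated larvae 15 minutes on plain water, then remeasure speed and yeast intake separately, alongside fed larvae and larvae left on sucrose. Speed should return to roughly normal. Since water contains no protein, that recovery would point to water balance, and anything left over might be nutritional. I must keep rinses brief and identical, or washing could erase the effect.

I will also measure drinking, including a group starved for 90 minutes on wet paper, which should speed up without drinking extra.

Until then, my draft will say that faster crawling may reflect thirst, possibly alongside protein hunger, and that our design cannot separate them.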